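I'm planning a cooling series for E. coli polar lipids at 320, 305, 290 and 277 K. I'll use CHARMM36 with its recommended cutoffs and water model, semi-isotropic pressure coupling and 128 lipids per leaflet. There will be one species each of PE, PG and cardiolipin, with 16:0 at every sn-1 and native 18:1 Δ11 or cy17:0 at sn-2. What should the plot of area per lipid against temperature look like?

Best answer: People usually query the cutoffs when area comes up, but yours are the ones the force field expects.

What catches my eye is that three typical molecules are standing in for a whole population. Remove the odd shapes from a mixture and the remainder often fit together better, most noticeably when there is little thermal motion to separate them.

Your odd shapes are minor chains such as short 16:1 Δ9, which probably help the extract stay fluid. Your sn-1 rule also raises saturation from about 37% to 50%. So I'd expect a steady decline on cooling, possibly with an extra drop at 277 K as part of the bilayer gels. That drop would be easy to mistake for the extract's own behaviour.

Keeping just the leading native chains can over-order a membrane, and correcting saturation alone may not cure it. Do correct it, by allowing a lipid with no saturated tail, but also swap Δ11 for oleoyl (18:1 Δ9). Although it isn't native, it bends closer to the middle and disturbs packing more. Try 72% POPE, 23% di-cy17:0 PG with the rings at 9,10, and 5% cardiolipin with two 16:0, one cy17:0 and one oleoyl. That comes to 39% saturated.

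Not every lab finds the same thing, so run the full composition alongside, with microsecond replicates at 277 K. Overlay area, thickness and trans fraction, and see whether your curves bend away from the reference at the cold end.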